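On a quick read, I'd have taken a larger fitted rate constant to mean that one plastic equilibrates with a pollutant faster than another. But uptake often starts with a burst, and a single curve pinned at zero can only follow it by speeding up. Even the ranking can flip. What I take from this is that pinning one number displaces its error onto another.

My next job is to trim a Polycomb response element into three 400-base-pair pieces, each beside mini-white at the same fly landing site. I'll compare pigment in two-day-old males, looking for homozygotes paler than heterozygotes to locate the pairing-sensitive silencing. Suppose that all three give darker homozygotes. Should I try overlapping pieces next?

I have a pinned number as well: my criterion places the threshold for silencing at equal pigment. That is my forced zero, and my verdict on each piece is the rate that suffers. Even moving the threshold to a doubling only substitutes another guess. I could conclude that I'd cut through the element when one piece still silences well.

Mini-white by itself can make homozygotes far more than twice as dark, depending on the site, although the reason is unknown. Against a tenfold control rise, doubling would mean fivefold silencing. Before recutting, then, I'll integrate the empty reporter at my site and measure both zygosities of every line, using 30 to 50 matched heads per extraction. I'll divide each piece's heterozygote/homozygote ratio by the empty reporter's and pursue any that score clearly above 1.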